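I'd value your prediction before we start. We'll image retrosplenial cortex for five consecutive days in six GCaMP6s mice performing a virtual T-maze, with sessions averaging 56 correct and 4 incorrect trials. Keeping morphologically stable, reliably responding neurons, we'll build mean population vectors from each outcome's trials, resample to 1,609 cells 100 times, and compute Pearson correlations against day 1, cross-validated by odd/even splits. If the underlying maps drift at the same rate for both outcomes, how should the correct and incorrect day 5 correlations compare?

A correlation between two mean population vectors reflects both the similarity of the underlying maps and the precision of each mean. Here, correct means contain about 56 trials and incorrect means about 4, a fourteenfold difference. Odd/even splitting leaves 28 against 2. With similar trial variability, the incorrect means therefore carry fourteen times the noise variance, on both day 1 and day 5.

The observed correlation is approximately the true correlation multiplied by the geometric mean of the two days' reliabilities. As a rough illustration, if single-trial noise variance is four times the map's signal variance, reliability is 28/32, or 0.88, for correct halves and 2/6, or 0.33, for incorrect halves. A shared true correlation of 0.70 would appear as about 0.61 and 0.23. Even with noise variance equal to signal variance, the values would be about 0.68 and 0.47. The gap would become negligible only if single trials were nearly noiseless, which is unlikely for cortical calcium responses, even in selected reliable neurons.

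The planned safeguards do not cancel this error. Resampling to 1,609 cells equalises cell number, but all 100 resamples reuse the same few error trials. Odd/even splitting provides an independent within-day benchmark, which reveals the attenuation without itself removing it. Dividing by within-day reliability could correct it in principle, but estimates based on two trials per half will be unstable.

The incorrect day 5 correlation should therefore be clearly lower than the correct one even with identical drift, and the deficit should already appear in the day 1 split-half comparison. For a fair test, correct trials should be repeatedly subsampled to each session's error count, including on day 1, ideally matching left and right turns, and then analysed identically. Sessions with fewer than two errors cannot be split. Under equal drift, the matched correlations should be similarly low.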